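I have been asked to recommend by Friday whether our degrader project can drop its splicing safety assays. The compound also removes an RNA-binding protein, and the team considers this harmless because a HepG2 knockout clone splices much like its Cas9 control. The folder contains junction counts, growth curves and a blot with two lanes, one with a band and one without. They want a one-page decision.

My recommendation depends on what happens when cells fall from a normal amount of this protein to almost none. These counts describe a fall from whatever the control clone had, and I see no parental lane. A selected clone could grow well on a small fraction of the usual amount. At one tenth, I would see a tenth of a linear effect, and perhaps nothing for events needing more protein. I could end up dismissing a real liability.

I have no proof that this clone is low, and little basis for guessing the odds. So my first request is one blot with parental HepG2 in twofold dilutions, all available controls, the knockout and a loading marker.

Then I want spliced/(spliced + unspliced) for each event in parental cells and in a control of similar abundance, with several known targets checked by RT-PCR. I also want acute depletion in parental cells, which resembles drug treatment and allows less time for adaptation.

If levels match, known targets respond and depletion changes little else, I can support scaling back. Friday's memo will keep the assays until we know.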